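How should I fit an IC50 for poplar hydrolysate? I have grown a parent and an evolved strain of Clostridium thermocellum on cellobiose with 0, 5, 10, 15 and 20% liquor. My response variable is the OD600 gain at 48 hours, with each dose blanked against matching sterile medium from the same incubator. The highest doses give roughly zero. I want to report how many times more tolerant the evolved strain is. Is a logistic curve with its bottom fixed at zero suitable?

It may be, but first establish that your zeros mean no new biomass. Your response equals turbidity gained minus background absorbance lost. C. thermocellum, whether evolved or wild type, can fade poplar liquor enough to give negative OD600 against incubated sterile medium. Modest growth can therefore appear as zero. That can pull a fitted IC50 downward, and the error need not cancel in your ratio because the strains may fade the liquor differently.

Start by reading sterile medium at each dose against water. Its absorbance is the most that fading could hide. Unless that is negligible beside your signal, rebuild the response from retained samples or a new run.

1. Sample replicate cultures just after inoculation and at intervals through 48 hours. Keep the 0% cultures as your inoculum check.
2. Read each mixed sample against water, pellet the cells, and immediately read the clear liquid at an unchanged path length and dilution.
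3. For every sample, calculate cell OD = whole-culture OD − its own supernatant OD. Sharing one supernatant across strains, doses or times would bring the error back.
4. Process the sterile media likewise to detect precipitates. Sterile supernatant minus culture supernatant estimates the bias at each dose.
5. Accept growth where the gain in cell OD exceeds replicate noise. Check flat and marginal doses by counting cells or assaying washed-pellet protein. Sugar and product measurements help too, provided you subtract starting values, since the liquor brings its own sugars and acetate.
6. Divide each gain by that strain's gain at 0%, fit the curves, and take the ratio of the IC50 values with its uncertainty.

Fix the bottom at zero only if the biomass checks support it. The amount of fading is not well established, so use those checks to validate the correction too. Label the result a 48-hour IC50, since inhibited cultures may begin growing many days later.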